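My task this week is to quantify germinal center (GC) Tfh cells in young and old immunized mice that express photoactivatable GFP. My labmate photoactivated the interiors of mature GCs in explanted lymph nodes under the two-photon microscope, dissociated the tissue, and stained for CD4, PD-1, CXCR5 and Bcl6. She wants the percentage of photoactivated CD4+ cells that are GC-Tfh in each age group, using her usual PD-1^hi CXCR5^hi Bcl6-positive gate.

That gate would worry me early in a response, when cells with only intermediate Bcl6 fill it before GCs exist. These cells were marked inside mature GCs, however, so their stage and location are already established. I will use her gate unchanged, divide its events by all photoactivated CD4+ events for each mouse, and compare the ages. Reports on Bcl6 levels in this gate do not all agree, so I will glance at its brightness during routine stain checks. Her GC-Tfh label is appropriate.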